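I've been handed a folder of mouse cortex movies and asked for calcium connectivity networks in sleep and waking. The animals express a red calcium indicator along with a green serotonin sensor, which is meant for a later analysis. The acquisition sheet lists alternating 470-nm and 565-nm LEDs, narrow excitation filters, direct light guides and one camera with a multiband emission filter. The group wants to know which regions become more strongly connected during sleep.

My first impulse is to take the 565-nm frames and start correlating regions. But the camera can see green during those frames too. If that LED is phosphor-converted, it has a violet peak around 425 nm, possibly outside the range its filter blocks. Serotonin-sensor fluorescence, with its own hemodynamic fluctuations, would then sit inside my calcium data. Serotonin and blood volume both change with sleep, so I could mistake a shared optical signal for altered connectivity.

I'll begin by pulling the full LED spectra and filter curves. There's no dichroic here to catch stray wavelengths.

Then I need time on the rig, which matters more than any processing. I'll fit a 450-nm longpass on the 565-nm side and image a serotonin-sensor-only mouse with it on and off. If counts fall further than its ordinary transmission predicts, I'll ask for new recordings with it installed. I can't guess the outcome, because the leak has no established size and this sensor may respond little under violet.

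While there, I'll calibrate for the serotonin analysis. I need both purified proteins and buffer, at several powers and exposures. Energy is power times exposure, and R is off-peak energy over on-peak energy. For each protein and R, the blank-subtracted slope of off-peak against on-peak brightness gives C. I'll take the values matching our protocol.

I expect almost no green in the red frames afterward, but perhaps several percent of red in the green frames. Blue light causes that directly, so it will stay.

If the serotonin signal is comparatively faint, I'll use F470 − C(red) × F565 ahead of ΔF/F. If it's bright, I'll leave it, as the formula adds noise and ignores absorption by hemoglobin.

I'll also sweep C, looking for a negative zero-lag dip that would suggest overcorrection, without trying to flatten the cross-correlation. Anything doubtful gets a nonbinding sensor control. The networks can wait until I trust the red frames.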